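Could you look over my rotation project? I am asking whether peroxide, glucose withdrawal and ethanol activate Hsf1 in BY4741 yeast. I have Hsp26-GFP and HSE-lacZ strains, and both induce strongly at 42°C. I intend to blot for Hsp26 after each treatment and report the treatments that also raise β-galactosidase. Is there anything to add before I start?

Drop the requirement that both respond. Despite strong heat induction, Hsp26-GFP can miss peroxide and HSE-lacZ can miss starvation, so you might reject both stresses. Add Btn2-GFP, which tends to behave like Hsp26, and try all three against every treatment in exponential cultures, varying dose and duration. Divide each signal by its matched mock. Count reproducible induction of any reporter as a candidate, then mutate that promoter's HSEs to test Hsf1 dependence. Findings vary among labs, so use this pilot to check which reporters suit each stress in your strain.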